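In polymerase crystals grown in concentrated calcium, calcium can remain the majority ion in catalytic site A after a day-long cold soak in concentrated magnesium. Assuming complete exchange can therefore put the wrong metal in your model and undermine a proposed mechanism.

Calcium can persist even when site B is fully magnesium or substantial product has formed. In any enzyme, one site does not identify the ion in another, and accumulated product does not identify the metal present at freezing. Nor does finding calcium beside product show that calcium catalyzed the reaction.

The evidence is limited to occupancy refinement in one crystal form of the human polymerase lambda catalytic domain with blunt-ended DNA, grown using mother liquor containing 0.16 M calcium acetate and soaked in 0.152 M magnesium acetate at 4 °C. Slow calcium release is a possible explanation, but the site might instead exchange freely and preferentially rebind residual calcium. Warmer soaks or other crystal forms may behave differently, so do not expect a particular ratio.

For any calcium-grown crystal, compare models by default, since this costs only a few refinement runs.

1. Assign site A independently of site B and the product fraction.
2. Refine it as magnesium, as sodium and as a calcium/magnesium mixture. Compare difference density, B-factors and loosely restrained metal-oxygen distances.
3. If ambiguity remains, look for calcium in an anomalous difference map, using sulfur or phosphorus peaks as a sensitivity control. This may require longer-wavelength data.

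A mixture with refined occupancies is a workable way to model retained calcium. If you need a magnesium-only site and find calcium, first try repeated washes or growth without calcium. Then verify the site again, because even calcium-free growth can leave it empty or occupied by sodium.

If the crystal never encountered calcium, the usual assignment of magnesium, sodium or an empty site from density and geometry is right. Questions only about the overall fold or whether product formed do not depend on this assignment.

When the metal matters, decide from distances and scattering together. Keep magnesium if distances are near 2.1 Å and the magnesium model leaves no excess density. If they are near 2.4 Å without excess density, use the anomalous map to distinguish sodium from partly occupied calcium. If long distances come with excess density or an anomalous peak, include calcium and refine its occupancy.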